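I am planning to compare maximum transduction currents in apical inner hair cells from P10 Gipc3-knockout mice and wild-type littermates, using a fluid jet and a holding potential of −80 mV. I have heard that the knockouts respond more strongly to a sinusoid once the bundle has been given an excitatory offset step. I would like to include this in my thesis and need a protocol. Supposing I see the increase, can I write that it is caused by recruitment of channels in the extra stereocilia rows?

No, you can offer that only as a candidate. You can state that in these cells a sinusoid alone gives an apparent maximum resembling that of controls, and that the same sinusoid evokes more after the step. The likeliest reading is that a safe sinusoid bends the bundle too little to open all its working channels. The added current might arise in the extra rows, but the step might also change adaptation or mechanics so that the ordinary rows contribute more. Your electrode sums all the rows.

I would run it this way.

1. Position a 10–15 µm jet tip 1–3 µm from the bundle, and use bursts of three cycles at 40 Hz.
2. Increase the drive until the response peaks flatten, staying below the level that parts the rows. These bundles can be hard to move, and forcing them can lose current.
3. Deliver one burst, a step toward the tallest row, and an identical burst. This is the essential comparison, so give the littermates the same treatment.
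4. Try a small step first and enlarge it until the second response grows no further, keeping the bundle in view.
5. Mix in burst pairs with no step, to distinguish its effect from that of repeated stimulation.
6. Give a small test stimulus before and after to reveal lasting change. The gain can come without damage, but confirm that in your cells.
7. Reject sweeps taken after rows separate, and label responses that never flatten as lower bounds.
8. Report both currents. Divide each cell's average second-burst response by its average first-burst response, and compare the ratios between genotypes.

If your recordings bear it out, write: "An excitatory step increased the current in knockout cells, probably by opening channels that the sinusoid alone left closed. These may lie in the extra rows, or in ordinary rows made more responsive by altered adaptation or mechanics."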